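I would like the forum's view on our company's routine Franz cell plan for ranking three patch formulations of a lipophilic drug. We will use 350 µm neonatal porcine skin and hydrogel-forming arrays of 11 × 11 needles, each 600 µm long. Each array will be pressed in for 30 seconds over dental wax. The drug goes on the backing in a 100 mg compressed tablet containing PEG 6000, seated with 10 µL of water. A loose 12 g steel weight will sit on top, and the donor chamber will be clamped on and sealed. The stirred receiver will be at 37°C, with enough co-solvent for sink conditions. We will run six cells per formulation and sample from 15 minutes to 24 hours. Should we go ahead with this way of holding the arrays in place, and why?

We need the weight to keep the needles seated while the array swells, and to do so equally for all three formulations. So let's consider how it might change the ranking.

Could it be too heavy? It exerts 0.012 kg × 9.8 m/s², or about 0.12 N, far below a normal insertion force. The 600 µm needles are longer than the skin is thick, so they might perforate it, but that would be decided mainly during pressing over the wax, which is the same for every group. It could inflate absolute delivery without being a reason to change the weight.

Could it be too light, or too loose? Swelling and skin recoil tend to lift the array, and a free weight opposes that with a constant force. It also rises with the hydrogel and settles as the tablet dissolves. Tape or a rigid spacer would let the force vary with each tablet's thickness and dissolution rate, introducing a difference between formulations that we currently avoid.

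Could the tablet melt under it? PEG 6000 melts at around 60°C, well above our receiver temperature. The 10 µL of water only wets the interface, and sealing the donor limits drying. The co-solvent might alter the skin or hydrogel, but it would do that however we held the array.

What we cannot quite exclude is that the tablets soften differently as they take up fluid. One might slump enough to tip the weight or squeeze material off the backing, making a mechanical failure look like poor release. Replication would not remove that if it followed the formulation. Still, nothing stated suggests it will happen, the load is small, and we would be able to see it.

We should go ahead with the loose 12 g weight, because it supplies the same gentle load throughout swelling and dissolution. I am fairly confident it will give a fair ranking. As our one precaution, we should note at sampling and dismantling whether each weight is level and the tablet material is still on the backing.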